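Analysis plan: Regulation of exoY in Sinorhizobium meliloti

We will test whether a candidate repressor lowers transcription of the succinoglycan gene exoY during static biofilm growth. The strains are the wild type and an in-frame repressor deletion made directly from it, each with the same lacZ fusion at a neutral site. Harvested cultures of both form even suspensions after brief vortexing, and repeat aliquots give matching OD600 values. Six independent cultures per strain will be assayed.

We will compare the two strains directly. Additional backgrounds are needed when a matrix gene has been deleted to stop clumping, because that deletion can alter the regulator's apparent effect. These cultures disperse with their matrix genes intact, so this pair is sufficient.

Both strains will be grown statically and assayed together. We will calculate Miller units, compare log activity with Welch's t-test, and report the fold change and absolute difference with confidence intervals. The result will describe exoY promoter activity in matrix-producing cells under these conditions.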